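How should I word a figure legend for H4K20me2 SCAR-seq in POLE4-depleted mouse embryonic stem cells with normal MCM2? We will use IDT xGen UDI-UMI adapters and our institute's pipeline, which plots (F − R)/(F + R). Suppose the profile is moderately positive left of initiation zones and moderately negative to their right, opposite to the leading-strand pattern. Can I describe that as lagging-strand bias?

Yes. POLE4 depletion alone is known to give parental H4K20me2 a moderate lagging-strand bias, and that is the profile you describe. Your formula would be reproducing an established direction.

An opposite-looking curve does sometimes call for action. Single-end SCAR-seq with KAPA Hyper Prep and xGen UDI-UMI adapters appears to report the complement of the nascent strand, which would reverse the score. You detect that by running a sample of known bias through the workflow without correction and seeing it land on the wrong strand. If H4K20me2 from MCM2-2A cells looked lagging, for example, the first thing to try would be multiplying by −1 once, because that sample should strongly favour the leading strand.

Your cells have normal MCM2 and reduced POLE4, so their expected pattern is already the opposite of the leading one. Negating it would turn a correct assignment into an incorrect one. Keep (F − R)/(F + R), and write that H4K20me2 moderately favours the lagging strand.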